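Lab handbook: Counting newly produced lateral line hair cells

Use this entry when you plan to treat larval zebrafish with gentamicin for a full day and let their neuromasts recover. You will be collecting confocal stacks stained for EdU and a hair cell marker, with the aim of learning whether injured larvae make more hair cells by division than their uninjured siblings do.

1. Pilot two 24-hour EdU windows in treated and untreated wild types, one during gentamicin and one from washout, each chased for 48 hours. Hands-on experience is that labeling only afterward misses some or all of the increase, even while hair cells regrow.
2. Adopt the window that shows extra labeled hair cells in treated larvae, or span both if both do, since each then contributes. If neither does, verify killing, regrowth and EdU detection.
3. Without a pilot, label during exposure, which does detect an increase. At 4 days post fertilization, combine 500 µM EdU with 200 µM gentamicin for 24 hours at 28.5°C. Give siblings EdU alone to measure normal growth.
4. Wash three times. Fix about ten larvae per group immediately and ten after 48 hours in plain medium, so that the change in total hair cells measures regrowth independently.
5. Detect EdU, stain with HCS-1 and DAPI, and average counts per neuromast for each larva. Report labeled cells as descendants of precursors labeled during your chosen window.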